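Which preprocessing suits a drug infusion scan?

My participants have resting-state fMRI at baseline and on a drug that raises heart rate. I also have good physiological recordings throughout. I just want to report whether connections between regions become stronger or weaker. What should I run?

Most people regress out motion, tissue signals and physiology, but drug-related artefacts can remain and imitate connectivity. With ketamine, largely positive changes can turn largely negative after independent component analysis (ICA) denoising.

Identify noise by spatial ICA in every run, remove it jointly with motion and physiology, and compare against pipelines lacking ICA. To check whether regressor count explains any reversal, give the tissue model phase-randomised ICA and physiological regressors (|r| < 0.1 against their sources). If it also reverses, suspect indiscriminate signal loss. Otherwise favour ICA, while publishing the alternatives, since there is no ground truth.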